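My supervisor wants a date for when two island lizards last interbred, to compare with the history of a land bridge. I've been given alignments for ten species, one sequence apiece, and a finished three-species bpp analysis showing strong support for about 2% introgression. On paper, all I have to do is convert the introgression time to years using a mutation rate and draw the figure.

The date means nothing unless the event holds up. At 2%, with one sequence each, support may depend on which lizards were included and which other exchanges were modelled. Before converting anything, I'll start ten-species runs on random halves of the loci, then try other triplets and sets of about five. Both larger set sizes need fits with and without the major gene flow elsewhere. If the Bayes factor exceeds 100 throughout, I'll date the event. If verdicts disagree, I'll tell my supervisor that the interbreeding itself is unresolved.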